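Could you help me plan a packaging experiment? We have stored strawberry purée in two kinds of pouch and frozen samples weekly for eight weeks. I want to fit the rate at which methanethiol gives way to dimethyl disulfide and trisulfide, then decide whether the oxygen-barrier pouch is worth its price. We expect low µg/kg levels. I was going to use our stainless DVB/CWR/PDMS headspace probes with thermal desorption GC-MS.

A quick fit could blame the pouches for losses caused by sampling. Steel-cored probes, even with carbon, can overlook methanethiol and may overstate polysulfides.

Instead, hang thin-film SPME and one glass-jacketed PDMS stir bar over 3 g of unstirred purée in a sealed 20 mL vial. Give them 150 minutes at 40 °C, desorb them together, and calibrate in purée.

Not every lab sees the same behavior, so first add only methanethiol, at about 10 µg/kg. Fit your rates once that spike is measurable without the polysulfides climbing.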